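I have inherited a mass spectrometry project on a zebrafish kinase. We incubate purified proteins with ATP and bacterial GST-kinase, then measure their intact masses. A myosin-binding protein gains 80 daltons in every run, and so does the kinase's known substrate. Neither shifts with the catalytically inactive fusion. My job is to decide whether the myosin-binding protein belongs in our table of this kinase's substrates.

These spectra arise when something in the tube transfers phosphate to a protein and the instrument weighs the product. However accurate the mass, it cannot tell me whether the kinase would do that without GST. A fusion preparation can accept extra substrates while handling its usual one normally. Our positive control would pass either way, and the inactive mutant would lose either kind of activity. Another laboratory using the fusion could simply reproduce the artefact.

What I need most is to measure both substrates with the tag gone.

1. I will split one batch, cleave half, and remove free GST and protease. The other half gets mock treatment. A stained gel will show whether cleavage is complete and the kinase intact.
2. I will add a His-tagged version and, if possible, a small-tag version from another host.
3. I will titrate each form to find the linear range, then assay both substrates with matched molar concentrations, times and instrument settings.
4. For each form, I will calculate R = (candidate's phosphorylated fraction minus its blank) / (known substrate's phosphorylated fraction minus its blank). A general loss of activity cancels out of R.
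5. If another kinase is known to modify the site, I will titrate it alongside. I will also try the candidate in its native complex.

Similar ratios, with the mutant inactive, earn a table entry for direct phosphorylation in vitro, with its relative efficiency. If cleavage removes only the candidate's shift, I will record activity dependent on the tagged preparation. If both shifts vanish, I will suspect damaged enzyme.

The evidence for this tag effect comes from one kinase and its cause is unresolved, so I cannot guess the odds for ours. A missing peak could also hide weak activity that a more sensitive assay would find. For now, the entry reads "phosphorylated by the GST-fusion preparation, with tag independence and cellular relevance untested."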